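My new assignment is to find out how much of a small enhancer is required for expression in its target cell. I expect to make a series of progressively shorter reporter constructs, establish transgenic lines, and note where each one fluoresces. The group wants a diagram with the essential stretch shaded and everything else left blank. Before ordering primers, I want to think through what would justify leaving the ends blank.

A core can stay active without sequence that its parent enhancer needs. Worm twk-16 is the known case: its flankless core marks the target faintly, along with many other neurons, while same-length flank swaps extinguish expression. Whether mine does this is something to test.

So truncations alone can't justify my diagram. I'll also overwrite the left flank, the right flank and both, holding length fixed, and compare on-target and off-target labeling against my shortest specific fragment. If overwriting and trimming disagree, I won't leave those ends blank, and I'll map inside the intact fragment.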